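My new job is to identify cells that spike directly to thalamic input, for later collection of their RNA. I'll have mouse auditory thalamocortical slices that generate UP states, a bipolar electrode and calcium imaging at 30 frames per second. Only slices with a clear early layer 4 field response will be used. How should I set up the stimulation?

A severed pathway is the usual fear, but the field response screens for that. What gives me pause is having two responses on one dial. If I let the unwanted one limit my range, anything with a threshold beyond that limit will seem incapable of responding. Touch testing has this problem: a filament series made for rat paws stops at 15 g, while a feeding rat often needs more force on its chin before it flinches.

Staying below the network bursts would be my short filament series, and real targets would be missing from the RNA collection. On the thin evidence available, auditory UP states often start at less current than short-latency spiking does. Unlike the rat tester, though, I can't simply push harder, since imaging would then count burst-driven cells.

I'll find a current at which four pulses at 40 Hz reliably evoke UP states in normal ACSF, then hold it while switching to high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). If bursts persist, I'll reduce the current and retest both solutions. I'll choose cells in high divalents only when the bursts have vanished and the early field potential is intact.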